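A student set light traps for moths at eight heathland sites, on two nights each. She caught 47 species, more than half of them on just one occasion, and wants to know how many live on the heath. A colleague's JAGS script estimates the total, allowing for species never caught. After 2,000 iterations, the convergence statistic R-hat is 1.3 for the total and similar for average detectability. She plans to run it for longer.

A longer run is the right next step. There is a case in which it may not help: when a data-augmented occupancy model is fitted in JAGS with a Beta(0.001, 1) inclusion prior and almost no species were missed. The indicators that count unseen species in or out can then mix very slowly.

Here, however, most species were caught only once, which points to many more going uncaught. Such sparse data tend to escape that problem, so R-hat has its ordinary meaning. Extend the burn-in and sampling, confirm that the traces overlap, and recompute R-hat for richness and the community parameters.

Next, check the ceiling on richness. Add all-zero species records until fewer than 1% of draws fall in the top tenth of the range from the smallest sampled total to that ceiling.

Convergence will not make the answer precise. When more than roughly 15–20% of species go unrecorded, estimates are wide and often too high. She should present hers as evidence of an unfinished inventory, without treating it as a dependable count.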